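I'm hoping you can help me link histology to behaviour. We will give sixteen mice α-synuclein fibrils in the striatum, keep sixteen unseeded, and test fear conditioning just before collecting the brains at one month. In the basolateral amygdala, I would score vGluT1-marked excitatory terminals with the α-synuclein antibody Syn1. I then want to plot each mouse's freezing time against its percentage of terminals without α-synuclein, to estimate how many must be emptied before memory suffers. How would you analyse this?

A quick plot could tie poor memory to the emptying of most terminals when most still stain for the protein. In mouse basolateral amygdala one month after striatal seeding, about three quarters of vGluT1 terminals are negative with Syn1, but only about a quarter with Syn9027, which binds another site. Mean intensity falls similarly with both, and why the counts diverge is still an open question. Your estimated tipping point would inherit that disagreement.

Stain adjacent sections with the two antibodies in one run, including negative controls. Select terminals by vGluT1 alone, check their density, and measure background-subtracted intensity. For each mouse and antibody, calculate mean intensity and positive fraction, using the same cutoff in both groups. Then divide terminal intensities by each antibody's unseeded mean and recalculate the fractions at several identical cutoffs above background.

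Plot freezing against both measures for both antibodies, accounting for treatment group, and show how any apparent tipping point moves with the cutoff. Present the result as an association between staining and behaviour, and leave "percentage emptied" off the axis.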